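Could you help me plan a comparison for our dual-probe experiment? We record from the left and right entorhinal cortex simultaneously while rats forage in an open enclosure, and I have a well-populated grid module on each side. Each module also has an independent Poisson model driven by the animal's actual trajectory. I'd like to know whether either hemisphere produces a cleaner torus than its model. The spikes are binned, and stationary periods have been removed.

Plan a table for each hemisphere with three datasets and two ways of choosing time points.

The datasets are your recording, your Poisson model, and a rhythmic control. To make the control, sum cosines at your spike spectra's peaks, rectify the sum, scale it to average one, and multiply all model rates by it.

From each dataset, select 15,000 bins at random and, separately, the 15,000 with the greatest mean activity. Give these equal standing. With random bins alone, both hemispheres could look worse than their models, since that choice suppresses recorded tori and helps Poisson ones. With active bins alone, you could reach the opposite verdict. Expect the rhythmic control to side with the recordings.

Hold everything else fixed, for instance six principal components, 1,200 points retained by density, and homology through H2. Look for two persistent loops coexisting with a persistent cavity.

Fill the tables using about 20 simulations and draws, and publish them whole, noting any flipped ranking. Evidence on the flip's size and cause is limited, so measure it on each side.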